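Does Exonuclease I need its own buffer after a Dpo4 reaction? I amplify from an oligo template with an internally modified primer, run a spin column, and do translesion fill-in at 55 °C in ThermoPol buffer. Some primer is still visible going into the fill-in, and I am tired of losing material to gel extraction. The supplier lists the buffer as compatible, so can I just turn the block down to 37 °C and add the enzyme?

The buffer is fine, but with visible primer you should run another column directly after fill-in. Then add ThermoPol to 1X and digest.

Otherwise, Dpo4 and dNTPs are still present when cooling allows primers to stick to each other. Extension competes with digestion, and any double-stranded dimers it produces are safe from Exo I. Brief heating won't help, since Dpo4 tolerates it. Save the one-tube shortcut for PCRs that leave no primer detectable by denaturing PAGE with SYBR Gold. This advice comes from limited observations, so check whether digestion introduces any smaller bands.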